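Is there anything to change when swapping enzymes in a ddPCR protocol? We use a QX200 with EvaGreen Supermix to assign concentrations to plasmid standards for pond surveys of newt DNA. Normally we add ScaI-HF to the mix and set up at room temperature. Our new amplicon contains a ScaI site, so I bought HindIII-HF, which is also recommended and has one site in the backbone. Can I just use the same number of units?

Most people would swap unit for unit, but units describe activity under the supplier's assay conditions. In your supermix at room temperature, ScaI-HF cuts reasonably well, though some circles can survive, while HindIII-HF can leave most plasmid supercoiled. That template may amplify badly, causing intermediate droplets and an undervalued standard.

Plan on 15 minutes at 37 °C before making droplets. This behaviour has not been widely characterized, so confirm it first.

Make up 22 µL of 1× supermix containing 5.5 U of HindIII-HF and around 140 ng of plasmid, twice. Warm one tube for 15 minutes and leave its twin out. Load both on agarose, flanked by untouched plasmid and plasmid cut in the enzyme's regular buffer. You want the quick-running supercoiled band to disappear in favour of the linear one. If it persists in both tubes, cut in regular buffer and dilute that into your reactions.

Also make sure that warming does not raise your blank counts. Use dilutions within four days, because digestion will not restore copies lost in storage.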